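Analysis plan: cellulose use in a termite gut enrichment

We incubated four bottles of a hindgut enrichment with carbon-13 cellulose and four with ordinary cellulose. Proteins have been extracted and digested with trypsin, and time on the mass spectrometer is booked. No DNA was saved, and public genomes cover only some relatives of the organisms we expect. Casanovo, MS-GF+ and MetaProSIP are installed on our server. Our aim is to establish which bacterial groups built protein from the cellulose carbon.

We will build the search database from de novo peptide predictions, and our main decision is how few to admit. Keeping everything would bring in wrong sequences that share a real peptide's mass and were fitted to its spectra. These can outscore the real peptide while passing decoy control, sending its label to the wrong taxon or none. Deleting such matches afterward will not bring back the displaced identification, so filtering must precede the search.

1. Before injection, each heavily labeled digest will be mixed equally with unlabeled digest. Predictions will rely on unlabeled peptides, because sequencing tolerates about 5% carbon-13 but fails by 25%.
2. Predictions from all runs will be pooled, and those with Casanovo scores above 0.99 will form the starting database.
3. MS-GF+ will search the entries intact, with cleavage disabled, at a 1% false discovery rate. MetaProSIP will quantify incorporation.
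4. We will rebuild and search again at 0.95, 0.98 and 0.995. The chosen cutoff will yield the most labeled peptides that appear in at least two samples and match reference proteins from plausible gut organisms. We will inspect spectra that change assignment, since trimming an earlier hit list cannot reveal recovered peptides.
5. Tryptic peptides from an absent organism will be added to the database. With E foreign identifications, T target identifications and a foreign-to-target database ratio r, the estimated false discovery proportion is E(1 + 1/r)/(T + E). We aim for about 1%. As near-correct variants escape this check, we will also report the fraction matching no reference.
6. Taxa will be assigned by lowest common ancestor, equating leucine with isoleucine and requiring three replicated peptides each. Unassigned labeled peptides and those from surprising taxa will undergo similarity searches.

Support for the starting cutoff is limited to simple communities, so step 4 will settle our final value. Rare cellulose users may go undetected.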